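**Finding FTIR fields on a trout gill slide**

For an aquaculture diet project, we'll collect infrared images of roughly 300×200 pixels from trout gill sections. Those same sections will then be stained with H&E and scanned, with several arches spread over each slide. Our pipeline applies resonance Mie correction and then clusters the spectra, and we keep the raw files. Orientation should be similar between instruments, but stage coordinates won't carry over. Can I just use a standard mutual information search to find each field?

With small clustered infrared images, plain mutual information (MI) tends to peak in large blank areas, even when those have their own class. Your spread-out arches are a reason to check for that. Locate a few fields by eye as references, then try the following combination first. Keep the tissue clusters, since matching bare tissue silhouettes can miss most small fields.

1. Resample the H&E scan to the infrared pixel size.

2. Give background label 0 in both images. In the scan, select pixels near the color of the glass. In the infrared data, threshold the integrated absorbance from your raw files. Mie correction makes background look strongly absorbing, so the mask must come before it.

3. Run k-means++ on the tissue, beginning with eight clusters for the spectra and ten for the stain.

4. At each placement, calculate MI over all labels, including 0. Find b, the fraction of pixels labeled 0 in both images, and m, the fraction labeled 0 in exactly one. Restricted mutual information is RMI = MI + m·log(1−α) + b·log(1 + αm/b). Take α = 0.25, use the same log base everywhere, and make the last term zero when b = 0. This discourages tissue on glass without dictating which tissue clusters correspond.

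5. Look for the highest RMI on a coarse grid, halving the spacing repeatedly around the best candidates. Register the field against itself and use the peak width in each parameter as its starting spacing. With orientation and scale roughly matched, stay within ±30° and 0.8–1.2.

The penalty alone hasn't been shown to outperform MI, so run your references at both α = 0 and 0.25, altering nothing else. If only RMI misses, examine the background masks. If both miss, score the true position. Search more finely if it beats the returned one, and otherwise reconsider masks, clusters, or field size. If RMI finds your references, use it for all the gill fields.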